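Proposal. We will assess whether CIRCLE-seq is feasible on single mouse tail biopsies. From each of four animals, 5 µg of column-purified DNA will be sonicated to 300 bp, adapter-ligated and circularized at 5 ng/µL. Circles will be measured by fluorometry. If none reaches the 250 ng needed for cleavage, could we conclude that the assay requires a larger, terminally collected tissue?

Review. All four samples pass through the same preparation, yet the conclusion is about the starting material. Output is input multiplied by recovery, so a shortfall can't distinguish a small sample from an inefficient process, however often it is repeated.

With sonication's nominal 1% recovery, 5 µg gives only 50 ng. Your test is almost bound to fail, and mice could be killed unnecessarily as a result.

Circle yield can change greatly with the fragmentation method, perhaps because sonicated ends are hard to ligate. Enzymatic fragmentation can supply 250 ng from about 3.5 µg, though this is not widely established. Please try it before deciding. Digest 3.5–4 µg in EDTA-free buffer to 300 bp, setting the time on spare DNA extracted identically, and calculate recovery as circle mass over input mass. Multiply 250 ng by the number of reactions, including controls, and divide by that recovery. Propose a larger tissue only if a biopsy cannot provide this amount.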